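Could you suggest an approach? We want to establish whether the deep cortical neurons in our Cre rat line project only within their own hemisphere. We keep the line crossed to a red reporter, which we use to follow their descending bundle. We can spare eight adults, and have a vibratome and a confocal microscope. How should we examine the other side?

Your existing label has proved itself on a thick bundle, whereas the new question may turn on isolated fibers. Conditions sufficient for an easy target can give no signal from a demanding one. Biochemists meet this with CORVET, a protein complex that links membranes: it can seem inactive on vesicles suited to its relative HOPS, yet works when given much more of one lipid.

Your bundle is the easy target, so relying on the reporter could make a bilateral population seem one-sided. In mouse layer 6b, a reporter can show thalamic axons clearly and miss callosal ones entirely, probably because they are thin or scattered. In your rats this is only a suspicion, but the visible bundle cannot dismiss it.

Inject a strong Cre-dependent green AAV into one hemisphere. The mouse starting point, which you will need to adapt, is 200 nL of AAV2-CAG-Flex-ArchT-GFP for three to four weeks. Include large injections and several source areas, and confirm that green cell bodies are also red and confined to the intended layer and side. Then search serial sections through both the callosum and the opposite cortex.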